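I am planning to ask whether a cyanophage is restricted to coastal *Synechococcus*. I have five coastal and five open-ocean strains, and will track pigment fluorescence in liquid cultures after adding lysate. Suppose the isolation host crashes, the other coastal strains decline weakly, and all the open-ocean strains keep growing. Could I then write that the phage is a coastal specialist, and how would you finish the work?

A quick claim of specialisation would treat five negatives as proof that those strains cannot be hosts. They would show only that you detected no lysis in liquid at that dose.

In the alga *Ostreococcus tauri*, weakly susceptible strains can clear in soft agarose yet show no lysis in liquid, for unknown reasons. The formats also disagree in phage work, although you cannot assume the size or direction of any gap in your strains.

Your claim rests on the open-ocean negatives, so spot lysate in duplicate on lawns of all five, and on the weak coastal responders. Use a soft medium that supports their growth, with the same starters, lysate, light and temperature. Checking just the isolation host could hide a disagreement.

Repeat any mismatch in both formats with tenfold dilutions and phage-free filtrate. Discrete plaques indicate propagation, whereas concentrated clearing alone leaves infection unconfirmed. Report each assay with its dose, and claim a coastal restriction among these strains only if the open-ocean ones stay negative in both.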